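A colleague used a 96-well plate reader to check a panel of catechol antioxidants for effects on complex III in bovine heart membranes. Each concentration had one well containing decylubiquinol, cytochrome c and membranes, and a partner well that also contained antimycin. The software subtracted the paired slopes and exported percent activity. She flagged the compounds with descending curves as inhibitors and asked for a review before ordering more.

The export cannot support those labels yet, because a difference shrinks just as readily when the partner well speeds up. Catechols can reduce cytochrome c themselves. Since they compete with the enzyme for substrate, that background may differ between blocked and working wells at the same concentration.

Recover the initial slopes without antimycin (T) and with it (B). For each compound, graph T, B and S = T − B against concentration on one absolute scale. Compute changes from the same preparation's vehicle wells, with confidence intervals across membrane preparations, and apportion each loss using ΔS = ΔT − ΔB.

Then sort the hits again. Those that lower T and leave B alone are plausible inhibitors. Those that raise B while T holds are suspected of interference, and those that lower T and raise B may do both. An imprecise ΔT leaves the matter open.

Wherever B climbs, run membrane-free wells with cytochrome c, quinol and their mixture, remembering that some bypasses need membranes. Check those compounds by respirometry too, since side reactions can hide real inhibition.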